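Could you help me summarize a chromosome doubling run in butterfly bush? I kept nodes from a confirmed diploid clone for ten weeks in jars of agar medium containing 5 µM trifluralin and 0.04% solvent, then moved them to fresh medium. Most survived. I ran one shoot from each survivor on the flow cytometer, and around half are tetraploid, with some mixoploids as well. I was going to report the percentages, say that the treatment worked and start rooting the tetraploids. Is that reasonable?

Yes, go ahead. The case in which I would hesitate is a yield of a few percent from nodes shaken for days in liquid with about 1% solvent. Such handling can produce polyploid shoots with no drug present. Little is known about how widely this happens, so those experiments need ploidy counts from a matched solvent-only group before the drug gets any credit.

Your nodes sat still on agar with only a trace of solvent, so they never had that exposure. Your yield is also far too high for an occasional spontaneous doubling to alter the conclusion. Here is how I would finish.

1. Make a table with one row for every node you started, including those that died. Keep to one shoot per node, since sister shoots are not independent observations.
2. Score each shoot against your diploid reference, using separate categories for diploids, tetraploids, mixoploids and octoploids. Rerun any sample with unclear peaks.
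3. Report tetraploids divided by starting nodes as your headline yield. It includes your losses, which makes it the most useful number for anyone repeating the work.
4. Beside it, report tetraploids divided by survivors, and dead nodes divided by starting nodes. Give the counts and a 95% Wilson interval for all three proportions.
5. State the drug concentration, solvent level, solid medium and exposure time. Say that the treatment was effective in this clone, bearing in mind that other genotypes may need different settings.
6. Root the tetraploids, keeping each line labeled by its original node. Check fresh leaves once the plants are established, and keep the lines that are still uniformly tetraploid.

You can write the summary from the data you already have, and rooting can begin now.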